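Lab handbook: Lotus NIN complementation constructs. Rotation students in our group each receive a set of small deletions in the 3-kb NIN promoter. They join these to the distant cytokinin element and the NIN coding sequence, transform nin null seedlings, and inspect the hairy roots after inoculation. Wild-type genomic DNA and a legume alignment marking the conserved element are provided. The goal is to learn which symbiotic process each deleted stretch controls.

A motif's apparent job depends on how much enhancer accompanies it.

1. Clone about 5 kb, leaving roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. Although 1 kb gives some rescue, it makes the Cyclops-binding element look essential for nodule formation, which 5 kb supports without it.
2. Compare the intact construct with wild type for threads and nodules separately, because good infection can hide marginal nodulation.
3. Retest deletions that abolish both processes with longer flanks, because a barely sufficient enhancer can exaggerate their effects.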